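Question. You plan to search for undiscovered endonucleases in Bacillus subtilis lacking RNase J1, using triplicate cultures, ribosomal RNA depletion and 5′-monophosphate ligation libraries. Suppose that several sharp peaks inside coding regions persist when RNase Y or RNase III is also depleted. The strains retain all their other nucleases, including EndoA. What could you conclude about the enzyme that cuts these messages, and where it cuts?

Model answer. The proposed inference identifies a process through an assay that sees only one form of its products. When molecules pass from an invisible form to a visible one, the conversion can be mistaken for their creation. In mixed rat brain cultures, for example, the stain IB4 can miss branched microglia but lights up round ones, so a change of shape can resemble the birth of new cells.

Here the invisible form is the 5′-hydroxyl left by EndoA. It is tempting to exclude that enzyme because the peaks carry monophosphates, and so to announce a new endonuclease with the wrong chemistry and cutting position.

That conclusion is unsupported. In J1-deficient cells, an unidentified activity removes two nucleotides from hydroxyl ends and leaves a monophosphate. The true first nucleotide, +1, gives little signal, while +3 gives a peak, sometimes with others beyond it. I would look for EndoA's recognition motif in the sequence surrounding each peak, and map the original ends by cDNA circularization, which works regardless of phosphorylation. I would then delete EndoA. If it makes these cuts, both original and shifted ends should disappear after normalization to local RNA abundance.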